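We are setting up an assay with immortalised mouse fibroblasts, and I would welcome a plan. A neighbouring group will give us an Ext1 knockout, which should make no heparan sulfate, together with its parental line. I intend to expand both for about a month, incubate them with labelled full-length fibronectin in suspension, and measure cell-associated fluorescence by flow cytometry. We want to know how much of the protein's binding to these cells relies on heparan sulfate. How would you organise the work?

Organise it around confirming that the knockout culture lacks heparan sulfate on the day you use it. In one stock of the deficient CHO line pgsB-618, cells that make heparan sulfate are known to be present at low passage and to take over within weeks. That does not establish the same behaviour in your fibroblasts, but with a month of expansion ahead it is a good reason to look.

A plain comparison of averages would conceal the problem. If a fraction f of the knockout culture binds like the parent, you see only (1 − f) of the real difference in means. A half-positive culture would halve your answer.

1. Harvest both lines at the passage you will assay, and let them recover for an hour after trypsinisation.
2. Stain a portion of each with an anti-heparan sulfate antibody. Add a viability dye to exclude dead cells, and run secondary antibody alone to define background.
3. Examine the histograms. The parent should be positive and the knockout negative throughout. With that result, go straight to step 5.
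4. If the knockout has a positive subpopulation, request a verified stock or subclone, whichever is more practical. To subclone, distribute 0.5–1 cell per well, verify single colonies by microscopy and stain about twenty. Freeze a negative and a positive clone early, and restain them when you assay.
5. Incubate the verified negative and positive cells with fibronectin on ice, wash, and acquire them with an unstained sample of each.
6. Correct each median for its own unstained value. The positive value minus the negative value estimates the binding that relies on heparan sulfate, bearing in mind that clones may differ in other respects.

Lysine-rich peptides bind more to positive CHO cells while retaining some binding to negative ones, but you will need to establish the pattern for a full-length protein from your own measurements. Order the antibody now, and report a figure only from a passage that passes the stain.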